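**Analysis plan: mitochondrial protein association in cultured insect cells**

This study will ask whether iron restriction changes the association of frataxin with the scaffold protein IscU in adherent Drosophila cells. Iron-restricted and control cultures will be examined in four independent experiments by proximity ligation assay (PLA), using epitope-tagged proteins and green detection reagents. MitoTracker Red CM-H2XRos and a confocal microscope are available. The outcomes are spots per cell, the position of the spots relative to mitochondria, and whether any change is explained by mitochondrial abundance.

**Sample allocation.** Only coverslips never exposed to MitoTracker will contribute to the primary outcome. Loading the dye before fixation can reduce PLA spot numbers, so staining all samples could cause undercounting. Iron restriction may affect the membrane potential that drives uptake, and we therefore cannot assume an equal loss in both arms. Every culture will be seeded onto parallel coverslips for counting and for localization.

**Preparation.** Localization coverslips will be loaded live at 500 nM for 30 minutes. Negative controls, comprising primary antibody omission and cells lacking one tagged partner, will remain dye-free. All samples will be fixed in 4% paraformaldehyde and permeabilized with 0.1% Triton X-100. They will undergo blocking, overnight primary incubation, PLUS and MINUS probe binding, ligation and amplification together before mounting with DAPI.

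**Primary outcome.** Stacks covering the full cell depth will be converted to maximum projections. One threshold, selected from the negative controls, will serve both arms. Total spots divided by nuclei will give one value per arm per experiment.

**Location.** Overlap will be assessed in individual optical sections of stained cells, because projection can superimpose unrelated structures.

**Abundance.** Mitochondrial volume per cell will be measured on the stained coverslips. Should membrane potential differ, we will substitute immunofluorescence area from additional coverslips. If abundance changes, we will also present mean dye-free spots per cell divided by mean mitochondrial content per cell.

**Limits.** Evidence of interference is sparse, and its extent in fly cells is unknown, so no correction factor will be applied. Before any analysis linking count and location within a cell, we will image stained and unstained samples identically in both arms. Fractional loss will be one minus the ratio of stained to unstained spots per cell. That analysis will proceed only if the loss is comparable between arms and small relative to the effect of iron restriction.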